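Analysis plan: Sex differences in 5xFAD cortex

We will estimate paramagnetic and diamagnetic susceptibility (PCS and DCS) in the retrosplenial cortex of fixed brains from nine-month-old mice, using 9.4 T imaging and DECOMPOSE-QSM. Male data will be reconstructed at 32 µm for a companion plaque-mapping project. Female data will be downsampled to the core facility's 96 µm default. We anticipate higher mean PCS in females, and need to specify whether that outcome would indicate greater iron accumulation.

Higher female PCS on those grids would not establish a sex difference. Downsampling and reprocessing this kind of cortex increases mean PCS and decreases |DCS| with no change in tissue, even though larger voxels tend to underestimate net susceptibility magnitude. The anticipated result could therefore come from reconstruction alone.

For the primary analysis, we will crop male k-space to its central third on each axis, preserving the field of view and giving 96 µm voxels. Both sexes will then undergo identical phase unwrapping, background removal, inversion and decomposition. We will not substitute averages of finished maps, which bypass these operations.

To quantify the resolution effect, we will process each male at 32, 64 and 96 µm and compare mean PCS and |DCS| within the same anatomical boundaries, excluding prominent vessels and artifacts.

Matching leaves any bias that varies with plaque size or load, and PCS is not specific to iron, so an iron claim will also require histology. We will report a sex difference in PCS only if it persists with both groups at 96 µm.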